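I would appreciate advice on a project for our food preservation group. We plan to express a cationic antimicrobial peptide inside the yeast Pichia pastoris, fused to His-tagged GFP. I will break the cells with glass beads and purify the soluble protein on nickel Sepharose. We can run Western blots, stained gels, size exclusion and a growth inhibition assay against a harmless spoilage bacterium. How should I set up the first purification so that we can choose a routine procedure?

The natural first move is to clear the extract and load it immediately. With cationic fusions made in E. coli, that can leave much of the soluble target unbound and give a heavily contaminated eluate. There, overnight sarkosyl treatment improves capture, purity and yield. Whether this carries over to yeast is unsettled, so build a comparison into your first preparation.

1. Make one lysate in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. Let the glass beads settle, and divide the uncleared liquid into three equal portions.
2. Give one portion a ninth of its volume of 2% sarkosyl, for a final 0.2%, and mix gently for 15–18 hours at room temperature. Adding it before clarification is the key step.
3. Add the same volume of plain buffer to the other two. Purify one promptly and incubate the other beside the detergent sample, which shows what waiting alone does.
4. Clarify each and apply it to an equal, excess amount of resin. Wash, then elute with a gradient to 500 mM imidazole, including 0.2% sarkosyl for the treated sample.
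5. Blot the flow-throughs and washes to see where target is lost.
6. Dialyze the eluates against 166 mM sodium bicarbonate pH 8.0. Compare yield, purity, aggregation and growth inhibition. Peptide activity may not survive, and leftover detergent could itself inhibit bacteria, so include a similarly processed extract lacking the fusion.

This tells you whether the treatment helps, but it cannot tell you why. If the protein gets clipped overnight, try a shorter or colder incubation and confirm that it still helps. If all three bind badly, check the tag and the resin. If sarkosyl causes irreversible inactivation, try sodium deoxycholate.

Make sarkosyl your routine if it clearly delivers more pure, active, unaggregated fusion. Otherwise, take the better of the two detergent-free procedures.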